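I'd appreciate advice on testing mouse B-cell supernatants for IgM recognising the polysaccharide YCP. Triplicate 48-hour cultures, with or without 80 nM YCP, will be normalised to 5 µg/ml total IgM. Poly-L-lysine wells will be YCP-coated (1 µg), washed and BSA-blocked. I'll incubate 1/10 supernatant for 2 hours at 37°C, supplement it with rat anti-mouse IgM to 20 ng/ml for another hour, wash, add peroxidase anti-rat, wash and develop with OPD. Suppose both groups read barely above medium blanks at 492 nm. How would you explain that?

I first want to know what is in the well when the detecting antibody arrives. An indirect ELISA is designed around washed, immobilised antibody, and a low concentration of detector works because nothing in solution competes for it. Here the rat anti-IgM is added directly to the supernatant, so that condition is missing.

A tenfold dilution leaves 500 ng/ml IgM against 20 ng/ml anti-IgM. That is roughly 0.5 nM pentamer, carrying 5 nM heavy chains, against 0.13 nM detector, or about twenty targets per antibody binding site. The detector cannot distinguish YCP-bound IgM from the rest. If, as a rough illustration, 1% of the IgM binds the plate, only about 1% of an already scarce detector ends up there. Most of the remainder leaves in the wash with soluble IgM. This prozone-like competition is large enough to flatten the signal, and because total IgM is normalised, it affects both groups.

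I also wonder about YCP carried over from the treated cultures. At up to about 8 nM, it could occupy specific IgM and hide an increase, although it cannot explain the low untreated readings. Coating is another uncertainty, since poly-L-lysine relies on negative charge and may retain a largely neutral glucan poorly. I cannot establish that from these readings, whereas the detector shortage follows directly from the concentrations.

My likeliest explanation is therefore that soluble IgM mops up the anti-IgM, so the result does not show that YCP-binding IgM is absent. I would wash three or four times after the supernatant incubation, then add anti-IgM in fresh buffer, titrated around 0.5 to 2 µg/ml. I would include IgM-coated wells to check detection, wells without YCP to measure background, and untreated supernatant spiked with YCP to assess carryover. If the signal stays flat, I would verify the coating before calling the supernatants negative.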